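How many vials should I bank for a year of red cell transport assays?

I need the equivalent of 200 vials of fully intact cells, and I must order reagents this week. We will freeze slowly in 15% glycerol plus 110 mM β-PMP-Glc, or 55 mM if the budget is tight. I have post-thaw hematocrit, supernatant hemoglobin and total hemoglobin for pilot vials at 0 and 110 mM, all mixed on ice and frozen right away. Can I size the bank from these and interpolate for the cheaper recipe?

Redo the pilot before ordering, because your handling probably made the additive harmful. Without a warm preincubation, expect only around a fifth of the cells to survive, against roughly a third in plain glycerol. After 5–10 minutes at room temperature, expect about half. For you, that means around 400 vials instead of 1,000 or more.

Those are rough expectations from a thin evidence base. Confirm them at your own fill volume, using 0, 5, 10 and 30 minutes on ice and at room temperature, each against matched glycerol vials. Then stagger production so that every vial gets the best exposure.

Calculate the intact fraction as 1 − (1 − hematocrit) × supernatant hemoglobin / total hemoglobin, expressing hematocrit as a fraction. Divide 200 by the result. Add an allowance for losses during glycerol removal, which you must measure separately, and check that the hemoglobin has not oxidized to methemoglobin.

Do not interpolate to 55 mM. That dose can perform worse than no additive, so you could be paying to lose cells.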